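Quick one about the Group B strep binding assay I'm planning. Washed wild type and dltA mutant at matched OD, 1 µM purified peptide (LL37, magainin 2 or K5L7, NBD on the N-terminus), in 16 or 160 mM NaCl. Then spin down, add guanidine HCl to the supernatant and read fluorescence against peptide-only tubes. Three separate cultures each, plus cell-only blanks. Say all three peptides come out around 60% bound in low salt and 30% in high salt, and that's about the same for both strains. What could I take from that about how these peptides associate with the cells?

You could conclude that association has a substantial electrostatic component, and that losing D-alanylation of the teichoic acids makes little difference to the total amount bound under these conditions.

Tenfold more salt screens the attraction between cationic peptides and the anionic cell surface, which fits binding falling by half. The remaining 30% could reflect hydrophobic contacts, incompletely screened charge attraction, or both. Reading the supernatants in guanidine against peptide-only tubes means that the signal should track how much peptide the cells removed.

NBD does replace the N-terminal charge with a small aromatic group, so the exact percentages could differ for unlabelled peptides. However, all three remain cationic and amphipathic, and the same labelled molecule is used in both strains and both salts. Losing a charge would, if anything, weaken the salt dependence, so the label is no reason to doubt your interpretation.

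The assay counts everything that pellets with the cells, so equal binding still leaves room for the strains to differ in how much peptide sits in the wall and how much reaches the membrane.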